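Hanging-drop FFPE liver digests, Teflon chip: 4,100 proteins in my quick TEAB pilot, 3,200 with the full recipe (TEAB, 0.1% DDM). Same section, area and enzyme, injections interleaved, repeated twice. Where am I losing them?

The DDM is the likely culprit, since it is the one stated difference and the result repeats with interleaved injections. I would use TEAB alone on this chip, with 25 mM in a drop of about 13 µL as a good starting point. DDM helps in plates by limiting adsorption to plastic, but a droplet beaded on Teflon has little surface contact to begin with, and heat plus digestion can extract small liver samples well.

Your comparison doesn't yet show which step loses the peptides, but there are three reasonable candidates.

- My first guess is the chip surface. Detergent makes the drop spread and can leave a film behind on collection. Look for wider footprints, residue or smaller recovered volumes. A rinse with a few microlitres of 0.1% formic acid should recover some of it.
- DDM may interfere downstream. It is retained on C18, so desalting doesn't reliably remove it, and it elutes late. Look for missing late peptides near strong signals at m/z 511.3, 528.3 or 533.3. Omitting DDM or using a weaker tip elution would help.
- The stock may be contaminated or impair digestion. Polymer ladders or more missed cleavages would point this way, and call for fresh, high-purity DDM.

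To locate the loss, prepare a standard digest at your usual load with and without 0.1% DDM. Load half of each directly and take the other half through the chip procedure, in triplicate. A DDM penalty only after the chip indicates surface or transfer loss, while a similar penalty by both routes indicates cleanup or LC-MS. If neither suffers, look at digestion and at whether the quick pilot also had shorter heating or handling.

The effect of DDM varies between labs, so before dropping it for good, confirm the gain with identical heating and handling. Also check that the membrane proteins you care about are covered in the TEAB runs, searching the conditions separately so that matching between runs doesn't blur the difference. If they are underrepresented, try 0.01 to 0.02% DDM, though even that is likely to trade some total identifications for a slightly larger membrane share. Otherwise, make the pilot your protocol.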